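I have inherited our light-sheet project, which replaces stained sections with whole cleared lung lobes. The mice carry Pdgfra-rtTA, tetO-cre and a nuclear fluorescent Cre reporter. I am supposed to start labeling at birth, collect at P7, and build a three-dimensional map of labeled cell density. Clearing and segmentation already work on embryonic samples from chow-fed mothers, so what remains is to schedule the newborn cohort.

Even imaging a whole lobe cannot reveal cells whose reporter stayed off. If I just reuse the feeding protocol, the pups will probably get too little doxycycline through milk, and my map could look falsely sparse. I will give each pup 100 mg/kg intraperitoneally on P0, meaning 12 µL of 10 mg/mL solution for a 1.2 g newborn, then keep its mother on 625 mg/kg chow until harvest. The improvement is not well measured, so I will reserve one lobe to check reporter coverage among PDGFRα-stained cells.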